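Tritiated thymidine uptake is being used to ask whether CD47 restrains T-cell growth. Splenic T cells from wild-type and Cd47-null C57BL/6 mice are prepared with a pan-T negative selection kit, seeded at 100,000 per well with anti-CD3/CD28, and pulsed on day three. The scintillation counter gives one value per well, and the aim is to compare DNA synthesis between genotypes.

Start with what enters the well. A cocktail that removes NK cells through CD49b, CD11b and B220 spares immature NK cells lacking all three, and CD47-deficient spleens hold more of these. Plating N live cells with CD3+ fraction p therefore supplies Np T cells and N(1 − p) others.

If a and b are the eventual uptake per seeded T cell and per seeded contaminant, then:

Counts = N × [p × a + (1 − p) × b].

Comparing raw counts assumes that only a changes. However, p can be lower in knockouts, while b can be higher, because NK cells divide in these cultures and knockout NK cells divide more. The error can run either way.

Measure p by staining every preparation from both genotypes for viability, CD3, CD4, CD8 and NK1.1. Record CD3−CD4−CD8−NK1.1+ cells as a percentage of live singlets, and repeat on nonradioactive parallel wells at harvest.

Setting N = 100,000/p equalizes T cells but leaves the second term. To shrink it, add anti-NK1.1 to both depletions, which also removes NKT cells, and recheck purity. The error's size and this remedy's benefit are unestablished, so compare results with and without it.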